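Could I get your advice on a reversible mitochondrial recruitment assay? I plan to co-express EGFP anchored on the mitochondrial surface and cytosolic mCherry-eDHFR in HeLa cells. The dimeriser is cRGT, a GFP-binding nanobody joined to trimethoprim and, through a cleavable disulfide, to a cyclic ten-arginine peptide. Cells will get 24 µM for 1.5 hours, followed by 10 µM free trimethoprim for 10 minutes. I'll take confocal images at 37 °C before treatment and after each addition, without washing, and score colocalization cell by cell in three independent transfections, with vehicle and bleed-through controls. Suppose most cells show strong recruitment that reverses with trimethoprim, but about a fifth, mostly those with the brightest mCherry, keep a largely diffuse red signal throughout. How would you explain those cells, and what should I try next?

The telling detail is that the diffuse cells have the brightest mCherry. Each mitochondrial EGFP can recruit only one mCherry-eDHFR through the nanobody, so excess reporter stays in the cytosol. A cell with five times more reporter than anchor could recruit at most 20%, which would be easy to miss against the background.

Poor delivery could also leave cells diffuse, but uptake failure alone would not be expected to favour bright cells. Strong, reversible recruitment in the rest shows that the reagent works. The likeliest explanation is that the reporter outnumbers the available docking sites, limited by either the anchor or the delivered cRGT.

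Plot mitochondrial enrichment against each cell's pretreatment red-to-green ratio, using unsaturated images. I would expect enrichment to fall as that ratio rises. Then cut the mCherry-eDHFR plasmid roughly three- to fivefold, keeping the anchor constant, which should shrink the diffuse fraction. If cells with plentiful anchor still fail, titrate cRGT upwards. Report all cells, and set any expression limits before the next run.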